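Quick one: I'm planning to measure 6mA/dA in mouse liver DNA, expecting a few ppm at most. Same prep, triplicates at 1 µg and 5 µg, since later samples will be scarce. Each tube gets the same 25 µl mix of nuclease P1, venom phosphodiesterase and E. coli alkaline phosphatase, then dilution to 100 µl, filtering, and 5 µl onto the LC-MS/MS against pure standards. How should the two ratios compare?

The E. coli alkaline phosphatase stands out. Enzymes purified from bacteria can carry Dam-methylated DNA, in which roughly 1.5% of adenines are 6mA, and your mix will digest that along with the sample.

Could there be enough to matter? One microgram of mouse DNA contains roughly 0.9 nmol of dA, so 1 ppm is about 0.9 fmol of 6mA. Less than 100 pg of E. coli DNA supplies that much, which is a very plausible carryover.

Each tube gets the same background while dA differs fivefold, so I'd expect the 1 µg ratio to read higher, approaching five times the 5 µg ratio if background dominates. For example, a true 0.5 ppm plus 4.5 fmol of background would read about 5.5 and 1.5 ppm. The actual gap depends on your enzyme lots, and neither tight triplicates nor pure standards will correct it.

Run enzyme-only blanks through the whole procedure and subtract their 6mA amount before dividing by dA. If the blank rivals the sample, find cleaner enzymes before using the scarce material.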